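When does recovering two things together show that they belong together? Cell biologists collect cytosol by permeabilizing cells and spinning out the organelles. Small vesicles stay suspended, however, and their enclosed proteins pass for cytosolic ones until a much harder spin removes them.

Biochemists comparing photosynthetic complexes meet a related difficulty. Unequal traces of loosely held pigment survive purification and can mimic a mutation's effect on the built-in pigments. In both fields, a fraction contains more than its name admits, and the surplus is misassigned.

**Worked case**

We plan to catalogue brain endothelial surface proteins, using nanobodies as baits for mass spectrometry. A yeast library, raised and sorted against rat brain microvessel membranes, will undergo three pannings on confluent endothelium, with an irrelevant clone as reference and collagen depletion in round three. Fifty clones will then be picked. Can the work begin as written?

Two bulk preparations are being trusted by name, and each can lend that name to its passengers. The "membranes" can retain extracellular matrix, as complexes retain pigment. The "cell-bound" yeast include those on deposited matrix, as cytosol includes vesicles. Matrix binders may thus outnumber surface binders, outperform the reference, and fill the catalogue with basement membrane proteins. Simple repetition is no cure here, because every monolayer offers matrix again. Collagen presents few of those antigens and would probably remove little.

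Add a subtraction before starting. Grow the target cells to 90% confluence, then for 4–6 days with a tolerated dose of 500 kDa dextran sulfate. Decellularize without enzymes and verify that matrix remains. Preadsorb the yeast on it for two hours before the first panning and every later one. Divide fractional recovery on cells by that on matrix, and pick baits only once the ratio is well above one.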